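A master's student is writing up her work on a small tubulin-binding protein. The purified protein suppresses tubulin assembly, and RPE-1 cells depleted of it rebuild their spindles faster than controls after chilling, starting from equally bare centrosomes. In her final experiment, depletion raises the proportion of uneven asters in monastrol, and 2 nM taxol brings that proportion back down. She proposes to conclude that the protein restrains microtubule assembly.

**Question 1. When would an aster result like hers be a poor basis for that conclusion?**

It would be a poor basis if it stood alone. Removing a protein that helps assembly can produce the same taxol-sensitive unevenness, so the direction has to come from other measurements.

**Question 2. Does that difficulty affect her thesis?**

No, because she already has those measurements. The protein inhibits assembly in a tube, and removing it speeds assembly in cells without any head start from cold-resistant remnants. Both results agree with the conventional reading of the asters, and she should keep her conclusion.

**Question 3. How should she present the final experiment?**

She should plot uneven asters as a percentage of all monoasters for control and depleted cells, each with and without taxol. Reports on this readout are mixed, so she should verify that her replicates agree. She can then write that the protein restrains assembly and that the aster phenotype is consistent with this role. Comet tracking would be needed only for an additional claim about plus-end speed.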